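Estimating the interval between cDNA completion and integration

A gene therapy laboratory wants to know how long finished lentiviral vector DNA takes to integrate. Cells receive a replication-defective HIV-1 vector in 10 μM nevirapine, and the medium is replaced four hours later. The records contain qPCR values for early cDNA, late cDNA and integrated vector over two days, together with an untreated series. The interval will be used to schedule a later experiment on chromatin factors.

Most analysts would call the medium change time zero, find when integration reaches half its plateau, and subtract the normal duration of reverse transcription. This assumes an immediate restart. After such a pulse, however, synthesis can remain depressed for hours, and those hours would be wrongly assigned to the steps after cDNA completion.

Establish when the DNA was actually made. Express both series relative to one untreated reference, because scaling each to its own maximum conceals incomplete recovery. Compare the cDNA slope after the medium change with the initial untreated rise, expecting it to be shallower, particularly for late products. Use the final samples to distinguish delay from permanent loss. In a repeat with matched medium changes, include a continuously treated culture to reveal synthesis leaking through the block.

The medium change is a valid starting point only if the restart proves prompt. Otherwise, estimate the interval from the offset between the late cDNA and integration curves in untreated cells. Evidence for slow recovery covers few conditions, so no standard lag can be subtracted.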